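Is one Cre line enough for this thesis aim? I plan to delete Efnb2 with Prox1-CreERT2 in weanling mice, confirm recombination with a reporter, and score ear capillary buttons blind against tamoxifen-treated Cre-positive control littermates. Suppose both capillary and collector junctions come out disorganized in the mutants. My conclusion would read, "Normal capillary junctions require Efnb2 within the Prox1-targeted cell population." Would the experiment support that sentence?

Yes, one line is enough. Your sentence places the requirement somewhere among the targeted cells, and a properly controlled pan-lymphatic deletion shows exactly that.

A second driver becomes necessary when someone wants to say that capillary cells need the gene themselves. In juvenile ears, deleting Efnb2 in collectors and blood vessels also leaves the normally spared capillaries with disorganized buttons, probably as a result of collector damage. A capillary defect after deletion throughout the lymphatics therefore cannot tell you which segment needs the gene.

Your conclusion doesn't assign the requirement to a segment. It holds if the capillaries need their own Efnb2, if they suffer because the collectors need it, or if both are true. Your baseline also comes from separate control animals, so you aren't assuming that any part of a mutant ear is normal.

Stain for VE-cadherin and LYVE1 as usual, and confirm capillaries by their blind ends because mutant collectors can turn LYVE1-positive. Run the single cross, and if the mutants differ as you suppose, use the sentence as written.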